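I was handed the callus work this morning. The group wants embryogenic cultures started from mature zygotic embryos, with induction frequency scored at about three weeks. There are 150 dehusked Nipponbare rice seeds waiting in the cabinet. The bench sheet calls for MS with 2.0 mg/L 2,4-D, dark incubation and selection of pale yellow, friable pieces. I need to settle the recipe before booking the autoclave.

Is there any reason to change it? I would for mature Catalpa bungei embryos, where 2,4-D with little cytokinin tends to leave only brown tissue that dies, and the useful material is compact green callus raised on plenty of benzyladenine. But these seeds are rice, and that response is no general rule about mature embryos. The rice scutellum readily makes embryogenic callus on 2,4-D. I will pour the medium as written, incubate in darkness, count responding seeds and subculture the pale yellow, friable nodules as usual.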